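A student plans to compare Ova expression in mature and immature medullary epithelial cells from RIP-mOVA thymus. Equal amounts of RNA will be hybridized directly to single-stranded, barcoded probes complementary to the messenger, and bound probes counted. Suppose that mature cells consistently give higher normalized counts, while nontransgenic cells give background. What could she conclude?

One signal is being equated with one kind of RNA, which overstates that RNA whenever something else also registers. This is a real concern in RIP-mOVA mice. Ordinary qPCR detects Ova in several thymic subsets, including dendritic cells, whereas RIP-OVAhi gives signal only in mature medullary epithelium. Antisense transcripts may explain the extra positives.

For antisense to contribute, however, the assay must respond to both strands, as PCR of standard cDNA does. Here nothing is copied. A probe complementary to the messenger has the same orientation as antisense RNA and cannot pair with it.

She can therefore read the counts as usual. She should report the ratio with its variation between sorts, and conclude that the mature population contains more sense Ova RNA.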